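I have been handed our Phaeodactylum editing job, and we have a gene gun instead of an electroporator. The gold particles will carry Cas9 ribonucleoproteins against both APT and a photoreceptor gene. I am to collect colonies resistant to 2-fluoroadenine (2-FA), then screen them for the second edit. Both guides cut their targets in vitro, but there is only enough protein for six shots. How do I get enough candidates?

Most people would start with agar and 2-FA, and I am tempted too. APT mutants make their own purines, so adenine looks pointless. It also damages wild-type cells and could conceivably protect them from the drug. But what I care about is how many newly edited cells become colonies, and adenine raises that markedly without spoiling selection.

So I will rest the bombarded cells for two days while leftover APT protein declines. Then I will spread everything, at several densities, on half-salinity L1 with 10 µM 2-FA and 5 µg/ml adenine.

Support for the gain is narrow, and I don't know its size after bombardment. I will therefore divide one shot evenly between drug plates with and without adenine, and treat a guideless shot likewise, expecting it to give nothing. My measure will be colonies times the fraction confirmed edited, divided by cells plated.

After at least two weeks, I will restreak and sequence both APT alleles. The photoreceptor needs its own genotyping, since resistance only reports APT loss.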